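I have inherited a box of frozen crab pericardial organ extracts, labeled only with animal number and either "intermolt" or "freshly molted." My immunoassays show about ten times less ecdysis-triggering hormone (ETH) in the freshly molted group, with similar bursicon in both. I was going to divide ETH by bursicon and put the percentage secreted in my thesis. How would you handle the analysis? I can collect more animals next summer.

For this box, report the ETH recovered, per organ or per pair if you can establish which, and give no percentage. Add that stage-dependent tissue loss could explain the difference.

ETH sits mainly on the organ's anterior and posterior bars, which are easily left behind in a freshly molted crab. That alone can lower recovery around twentyfold, more than your whole effect. Bursicon is spread throughout and barely registers the loss, so dividing by it corrects nothing. A useful control must lie where ETH lies. Nor is twentyfold a correction factor.

Next summer, locate both peptides by double labeling, then record whether the bars are intact before each extraction. Exclude by anatomy only and tally exclusions for each stage. Trim some complete intermolt organs to size the artifact. Apply 1 − (after / before) only to intact organs taken just either side of ecdysis, and stain spares for emptied terminals.

For secretion itself, assay closely staged hemolymph and confirm co-elution with synthetic ETH by HPLC. Concentration times hemolymph volume tells you whether stores could cover the peak, though it ignores clearance.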